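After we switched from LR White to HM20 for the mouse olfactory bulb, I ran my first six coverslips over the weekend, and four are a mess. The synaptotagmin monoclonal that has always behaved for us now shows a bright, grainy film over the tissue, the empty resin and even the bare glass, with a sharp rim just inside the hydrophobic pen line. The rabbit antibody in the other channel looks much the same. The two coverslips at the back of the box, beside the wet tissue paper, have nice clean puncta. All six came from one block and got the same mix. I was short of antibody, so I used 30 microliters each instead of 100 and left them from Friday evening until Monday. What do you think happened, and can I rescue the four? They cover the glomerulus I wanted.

The antibody drops almost certainly dried out. Thirty microliters is little for a whole weekend, a film on bare glass with a sharp rim is a typical drying deposit, and the two beside the wet tissue survived. Those two also show that the HM20 and your mix are fine.

There's a reasonable chance of rescue, although dried antibody can be stubborn. Keep all four in buffer and try this on the least valuable first:

- Float off any mount gently, then soak in TBS with 0.1% Tween 20 for a few hours or overnight at 4 °C, with several changes. This removes loose material, so check whether it's enough.
- If the film remains, elute with 0.2 M NaOH and 0.02% SDS for 20 minutes at room temperature, then rinse well with TBS. Pipette gently away from the ribbons and don't wipe or sonicate, since lifting sections is the main risk.
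- Reblock, apply secondaries alone and image at your original settings. This reveals leftover primary that would otherwise light up in the next round. If the film returns, elute once more.
- Once it's clean, restain overnight at 4 °C and compare the puncta with those on your two good coverslips.

Image your glomerulus before eluting, in case you lose sections. If the film won't shift, use primaries from another host, such as guinea pig, with cross-adsorbed secondaries in an unused channel. Failing that, check whether the glomerulus continues into the good coverslips or the remaining block. I wouldn't trust puncta counts made through the film.

Next time, use a sealed box with wet tissue all around, and stick to overnight. Thirty microliters can be enough if you draw a smaller pen ring so that the drop stands deeper. Test the box first by leaving that volume of buffer on a blank coverslip for the same time.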